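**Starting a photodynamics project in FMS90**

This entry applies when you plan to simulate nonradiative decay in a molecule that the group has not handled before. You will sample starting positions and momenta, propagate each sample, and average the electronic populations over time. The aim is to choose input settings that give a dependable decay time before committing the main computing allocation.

1. **Begin with omax at 0.6, and regard about 0.4–0.6 as the working range.** Turning it up does not converge the basis. Children need parent overlap above omax when spawned, but overlap with existing functions below omax after back-propagation. Both 0.1 and 0.9 discard useful children and retard transfer in a two-dimensional butatriene cation model. For full-dimensional molecules, avoiding extremes is an inexpensive precaution.
2. **Use a poptospawn of at most 0.01.** Values over 0.1 trap population in that model.
3. **Reduce csthresh until the populations level off between runs.** This really does converge the basis, and it can have a larger effect than omax.
4. **Repeat some identical samples at omax = 0.4 and 0.6.** Record populations and the numbers of accepted and rejected spawns, because lost spawns do not show up in norm or energy checks.
5. **Choose the production value.** Keep 0.6 if the populations agree. Otherwise, confirm the disagreement with more samples and find the test responsible. Try decreasing omax for parent-test rejections, or increasing it for redundancy rejections.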